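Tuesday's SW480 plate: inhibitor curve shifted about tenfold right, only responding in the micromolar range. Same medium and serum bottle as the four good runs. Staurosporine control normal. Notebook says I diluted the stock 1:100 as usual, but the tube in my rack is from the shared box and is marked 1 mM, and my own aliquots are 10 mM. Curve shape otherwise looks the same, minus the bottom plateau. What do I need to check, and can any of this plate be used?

I almost certainly used the shared 1 mM stock in place of my 10 mM aliquot. The same 1:100 dilution would give 10 µM instead of 100 µM, making every well ten times weaker than labelled. That explains both the shift and the missing plateau, because the series never reached the highest intended doses. The normal staurosporine response and unchanged medium and serum argue against a cell or assay problem.

First I'll check the tube's compound name, solvent, lot and date, ask its owner to confirm the concentration, and count my own aliquots to see whether one was used on Tuesday. Then I'll divide the plate's concentrations by ten and overlay it on the four good runs. It should track them and simply stop one log short. If it still sits to the right, the shared stock may have degraded or I may have also slipped on a dilution.

The plate is usable if the stock checks out. Provided both stocks are in DMSO, the vehicle controls still match, since I pipetted the same volumes. The weak point is the IC50, which is poorly defined without a bottom plateau. If the points go well past the midpoint, I can fix the bottom to the value from the good runs and report it as a constrained estimate. Otherwise I'll keep the individual points without quoting an IC50. If I can't establish which tube I used, I'll leave the plate out of the pooled result, since a good overlay alone isn't grounds for relabelling doses.

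Four good runs are probably enough anyway. If I need a fifth, I'll use a fresh 10 mM aliquot and run the shared stock alongside at 1:100, which should reproduce Tuesday's shift. For now, I'll add a dated correction beside the original notebook entry, return the shared tube and mark my own caps with a distinct colour.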